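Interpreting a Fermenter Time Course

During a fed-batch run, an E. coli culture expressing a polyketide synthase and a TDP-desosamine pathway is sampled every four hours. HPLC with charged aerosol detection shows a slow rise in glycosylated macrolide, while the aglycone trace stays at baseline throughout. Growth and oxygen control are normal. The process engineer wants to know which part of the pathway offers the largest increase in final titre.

Such traces arise whenever glycosylation keeps pace with aglycone formation, whether formation is healthy or has collapsed following introduction of the sugar genes. Frequent sampling cannot distinguish these cases, so the flat baseline does not establish that sugar supply is adequate.

Run the corresponding strain without sugar genes under the same feed and induction. At matching times, sum the producer's glycoside and aglycone in moles per litre, then divide by the reference strain's aglycone. Establish response and extraction recovery for each compound.

If the quotient approaches one, proceed to the synthase. If it is far smaller, first close the competing routes from TDP-4-keto-6-deoxy-D-glucose by inactivating any of rmlC, wecDE and vioAB that are present. Leave rmlA and rmlB intact. An order-of-magnitude increase is possible, so arrange dilutions covering about 0.5 to 30 times the current titre. Extra sugar gene copies and synthase refinements follow.

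Why output falls without aglycone accumulating is unknown, and gains in flasks may not carry over to fermenters. Verify each change in three independent cultures against its parent, judging by glycoside titre and updating the quotient.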